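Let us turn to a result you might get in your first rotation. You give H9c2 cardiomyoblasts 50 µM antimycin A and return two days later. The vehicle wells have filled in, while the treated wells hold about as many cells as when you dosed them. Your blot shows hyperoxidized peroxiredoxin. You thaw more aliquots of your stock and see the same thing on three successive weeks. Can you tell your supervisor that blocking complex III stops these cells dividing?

Such a result can come from the particular vial you dissolved. Antimycin is a fermentation mixture, and at this dose one lot may arrest H9c2 cells while others leave them dividing, with similar hyperoxidation. Your repeats all sampled one material, and saturating complex III does not exclude other activities. We don't know how often this happens, so run about three lots from at least two suppliers beside vehicle, counting nuclei and measuring oxygen consumption. Credit complex III only if the lots agree. If one blocks respiration throughout while cells multiply, inhibition alone cannot explain your arrest.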